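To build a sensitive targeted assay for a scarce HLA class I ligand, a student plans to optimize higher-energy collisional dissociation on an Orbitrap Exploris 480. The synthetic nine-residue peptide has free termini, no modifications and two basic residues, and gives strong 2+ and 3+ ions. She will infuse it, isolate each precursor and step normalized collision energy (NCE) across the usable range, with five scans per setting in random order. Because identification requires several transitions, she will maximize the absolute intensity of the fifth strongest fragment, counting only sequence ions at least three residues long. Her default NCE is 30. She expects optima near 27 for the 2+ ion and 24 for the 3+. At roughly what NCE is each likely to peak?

The measurement itself is well designed. Infusion provides a steady supply, random ordering protects against spray drift, and five scans per setting should locate a broad maximum. The question is whether the expected optima suit these ions and this objective.

The fifth strongest qualifying fragment grows as the precursor is consumed and as additional cleavages open. It declines when long fragments break again into immonium ions, internal ions and one- or two-residue pieces, none of which count. A nonamer has only twelve qualifying b and y positions, so there is little reserve. The optimum should lie near the energy at which most precursor has just disappeared, which can be below the setting that gives the richest identification spectrum.

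For the 2+ ion, two basic residues can hold both protons. Backbone cleavage then requires enough energy to mobilize one, especially if the residues are arginines. This offsets the preference for gentle fragmentation, so an optimum in the middle to upper twenties is reasonable. Lysine or histidine would tend to lower it, while two arginines could push it above 30.

The 3+ ion is different. Its third proton has no strongly basic side chain to occupy, and three charges on nine residues repel one another substantially. It should fragment much more readily, and its multiply charged products should also be fragile.

Does normalization already allow for this? For a peptide of about 1,100 Da, the precursors lie near m/z 550 and 370. The instrument applies a lower voltage to the 3+ ion, but that ion gains energy through three charges. Using approximate mass and charge scaling, NCE 27 for the 2+ and NCE 24 for the 3+ both deliver around 50 eV in the laboratory frame. Her expectations therefore give nearly equal energy to ions with very different barriers. If the 3+ needs a quarter to a third less, which is a plausible estimate rather than a measured value, its optimum falls to 16–18, and at 24 it would already be losing useful fragments.

I would expect peaks at roughly NCE 26 for the 2+ and 17 for the 3+, each uncertain by several units. She should proceed with the sweep, making sure it extends down to about 10 so that the 3+ maximum is bracketed.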